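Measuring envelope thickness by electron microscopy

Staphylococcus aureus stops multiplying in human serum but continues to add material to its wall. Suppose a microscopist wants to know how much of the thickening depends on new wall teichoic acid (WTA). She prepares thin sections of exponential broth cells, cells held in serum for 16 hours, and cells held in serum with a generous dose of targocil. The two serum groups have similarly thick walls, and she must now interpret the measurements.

The images cannot answer her question until the treatment has been verified chemically. Targocil inhibits WTA export and is potent in broth, but non-dividing cells in serum can still accumulate D-alanylated WTA at 128 µg/ml. Both thick-walled groups may therefore contain extra polymer.

She should add separate serum cultures containing tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml), which act on the first enzyme, TarO, and can prevent the increase. Their agreement matters because tunicamycin may also affect peptidoglycan. All serum should come from one batch, and plating should confirm unchanged viability.

Before fixation, equal cell numbers are set aside for WTA extraction. Polymer is quantified by native polyacrylamide electrophoresis with alcian blue, and D-alanine by enzymatic assay. For each, the fraction of the rise remaining is (inhibitor − broth)/(serum − broth). Only cultures scoring near zero show what a wall without added WTA looks like. Peptidoglycan should be measured too, as it also adds bulk.

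This ranking of inhibitors rests on limited evidence, so the extraction must be repeated for each new strain or medium.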